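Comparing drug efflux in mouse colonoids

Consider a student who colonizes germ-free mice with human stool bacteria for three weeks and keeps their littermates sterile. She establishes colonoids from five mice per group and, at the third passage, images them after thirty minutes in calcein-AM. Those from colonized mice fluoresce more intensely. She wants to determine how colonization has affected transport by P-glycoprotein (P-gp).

Calcein brightness tracks efflux when hydrolysis is comparable and the pump faces the medium. Neither condition can be assumed here. Colonization may induce carboxylesterases much more than P-gp, allowing fluorescence to increase despite greater pumping. In addition, apical-in colonoids deliver exported substrate to a sealed lumen. The images leave even the sign of the P-gp difference unknown.

Evidence that esterases cause such brightening is indirect, and tissue differences can fade with passage. The student should first measure esterase and P-gp expression in her cultures, together with initial hydrolysis rates per milligram of lysate protein. These reveal confounding but are not correction factors.

She should then establish polarized, intact monolayers on permeable supports, keeping mice separate. Rhodamine 123, which is already fluorescent, is applied to either side, with or without tariquidar. Permeability is (dQ/dt)/(A × C₀), where dQ/dt is the linear transport rate, A is membrane area, and C₀ is initial donor concentration. Basolateral-to-apical permeability divided by its opposite gives the efflux ratio. Its fall toward one under inhibition is the basis for comparing groups.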